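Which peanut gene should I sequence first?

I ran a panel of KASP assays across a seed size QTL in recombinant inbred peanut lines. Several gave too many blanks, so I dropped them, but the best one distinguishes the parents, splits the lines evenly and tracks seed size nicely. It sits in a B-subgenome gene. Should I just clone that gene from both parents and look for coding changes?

Best answer: First check that both parents have it. If one has lost that B segment, your assay may be reading the A homoeologue as an allele, still splitting the lines evenly. How often this happens is unknown. Put the dropped assays in physical order and look for adjacent blanks in one parent and the same half of the lines. Then Sanger sequence each parent using primers that bind both subgenomes and span A/B differences. Double peaks there indicate both copies. A-only peaks suggest there is no B allele to clone.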